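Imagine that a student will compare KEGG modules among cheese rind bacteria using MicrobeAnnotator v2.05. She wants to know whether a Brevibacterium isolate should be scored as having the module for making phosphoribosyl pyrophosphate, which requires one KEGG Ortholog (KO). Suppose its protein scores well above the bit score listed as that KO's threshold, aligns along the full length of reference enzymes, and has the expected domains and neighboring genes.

**1. When does this annotator complete a module on poor evidence?**

It does so when a required step is filled by a weak hit to a KOfam profile that has no bit score threshold. Version 2.05 lets those hits through without a score filter, and a module needing only one KO can be completed by a single bad match. Such calls must be removed or rescored before genomes are compared.

**2. Does that apply to her protein?**

It does not. This profile has a threshold, and the protein clears it. The call is a standard prediction that needed no rescue, and deleting every call from profiles without thresholds would leave it untouched. The alignment, domains and gene neighborhood, which deserve a look for any short module, also agree with it.

**3. What should she enter in her table?**

The evidence supports the gene's presence, although annotation alone never demonstrates enzyme activity. She should keep the call, enter the module as complete and describe the isolate as predicted to make phosphoribosyl pyrophosphate.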